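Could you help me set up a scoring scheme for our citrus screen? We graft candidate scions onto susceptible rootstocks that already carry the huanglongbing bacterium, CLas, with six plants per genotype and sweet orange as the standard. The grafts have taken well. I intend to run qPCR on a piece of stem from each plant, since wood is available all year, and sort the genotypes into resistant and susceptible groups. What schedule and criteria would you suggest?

Build the schedule around leaves, transmission, and regrowth, because sorting on stems will overcall susceptibility. Bacteria probably enter the scion continually from the rootstock, and their DNA amplifies even after they die. Among plants with clean leaves, something approaching half may have positive bark near the union. A smaller share can be positive at the tip, occasionally as strongly as sweet orange, without transmitting anything. No sampling height or signal threshold makes stems a safe basis for rejection.

**At the outset,** check every rootstock. Use Ct 34 or below as positive, 34–36 as suspect, and over 36 as negative to begin with. Tighter limits would reject valid challenges, as infected bark often gives 28–33. Include sweet orange in every procedure, and propagate candidates early, because failing roots can kill good scions.

**Over the next two years,** repeatedly sample midribs and young flush, keeping them apart from wood. List stem-positive plants as unresolved pending those results.

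**Once shoots are available,** graft two 3–5 cm lengths of apical budwood onto healthy sweet orange, running qPCR on part of each. Bark patches fail too often to substitute. Tip-prune the recipients at month three, then assay their leaves at months 12 and 24.

**If capacity permits,** also test foliage from rooted cuttings after ten months, top-grafted sweet orange shoots, or clean psyllids after 72 hours caged on flush.

**At the end,** head each scion back to 5 cm above the union to draw bacteria into new growth. Test those leaves on day 30.

**When scoring,** drop genotypes with reproducibly infected leaves or transmission resembling the standard's. Advance those negative in leaves, regrowth, and recipients when the standard is positive. Decline alone is no reason to drop one, and failed grafts or cuttings are missing observations. Clean apical stems give the most confidence. Label the rest of those advanced "apparently resistant, with bacterial DNA in stems" and continue sampling, since the evidence is narrow and low-level infection is possible. Field resistance needs its own test.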